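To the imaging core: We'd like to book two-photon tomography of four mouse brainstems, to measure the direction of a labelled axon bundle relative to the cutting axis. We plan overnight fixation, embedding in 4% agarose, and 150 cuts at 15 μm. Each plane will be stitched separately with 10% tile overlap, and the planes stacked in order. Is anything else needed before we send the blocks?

Yes, because your measurement assumes that the coordinate origin stays put through 150 repetitions of the same action. Repetition lets errors of one sign pile up, and they do it so gradually that the finished product looks flawless.

On instruments like ours, consecutive planes can sit within 20 μm of each other while the stack drifts by hundreds, largely along one axis. The one-way stroke of the blade is probably responsible, and separate stitching can add offsets of its own. Across your 2.25 mm, a 200 μm drift would add about 5° in that direction to a nearly axial bundle, and you would record it as anatomy.

Please mix fluorescent agarose beads, about 90 μm in diameter, into the agarose around each brainstem. Choose a dye that we can image alongside your label, and aim for a few hundred beads per plane. Successive slices of a sphere are concentric, which gives us a reference independent of your tissue. We will locate the centres, link beads appearing in two or more physical sections, and calculate all plane offsets simultaneously, giving uncertain centres less weight. You will receive a plot of offset against depth and a stack with those offsets removed, which is the one to use for measuring the bundle.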